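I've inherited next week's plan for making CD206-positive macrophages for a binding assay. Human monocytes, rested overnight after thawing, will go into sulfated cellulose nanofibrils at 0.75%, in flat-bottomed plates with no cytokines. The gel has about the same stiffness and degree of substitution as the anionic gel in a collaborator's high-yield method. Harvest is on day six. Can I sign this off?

We're borrowing someone's expected result while matching their material only in numbers. Knowing how many charged groups a surface has doesn't tell me which they are, and a cell's response can depend on that. Ours are sulfates, so I should expect only about a quarter of the cells to be positive, hardly more than in unmodified gel. Our binding signal could look feeble merely for lack of receptor.

I won't sign yet. With the physical properties matched, carboxylate would bring us to roughly 40%, and phosphate to roughly 80%. That's simply how these cells behave; the mechanism isn't known.

I'll specify 0.5% phosphorylated fibrils, and test the supply against same-donor controls. To keep the solids at about 0.45% after mixing, I'll write in one part 10× PBS to 19 parts gel, then one part concentrated cells to 20 parts of the result.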